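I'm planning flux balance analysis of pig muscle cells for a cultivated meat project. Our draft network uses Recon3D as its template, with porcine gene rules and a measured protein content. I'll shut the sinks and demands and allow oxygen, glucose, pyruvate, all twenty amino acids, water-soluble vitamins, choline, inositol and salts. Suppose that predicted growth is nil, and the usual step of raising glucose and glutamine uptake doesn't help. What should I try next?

Look at what you took away when you confined a borrowed network to a defined recipe. Biomass is an all-or-nothing reaction, so a single ingredient that used to arrive through an artificial inlet can stop it entirely. If no pathway leads to that ingredient, extra fuel makes no difference.

Your recipe has no fat, which points towards membrane lipids. A blocked phospholipid would make the formulation look inadequate, and might send you shopping for supplements to cure a fault in the network.

There is a known fault of this kind in Recon3D 3.01. Its phospholipids need the placeholder acyl groups Rtotal, Rtotal2 and Rtotal3, which it cannot synthesise and normally obtains from a triglyceride sink. Your draft may have inherited this, so maximise temporary demands for palmitoyl-CoA, the three placeholder CoAs and phosphatidylcholine. Flux to the first but none to the others would indicate the same gap.

In that event, leave the sink shut, because it brings in carbon and energy that you aren't feeding. Add the cytosolic reaction stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA, and reversible conversions from Rtotal-CoA to the other two forms. Verify that each donor can be made, as pigs cannot synthesise linoleate. Then retest growth, and make sure the patched draft produces no ATP or carbon when given nothing.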